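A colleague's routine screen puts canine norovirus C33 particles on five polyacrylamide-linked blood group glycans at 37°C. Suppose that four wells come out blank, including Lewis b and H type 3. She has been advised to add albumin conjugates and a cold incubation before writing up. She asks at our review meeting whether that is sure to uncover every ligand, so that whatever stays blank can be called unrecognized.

No, it recovers an occasional ligand without guaranteeing completeness, but her present screen is too narrow. C33 particles can bind Lewis b on albumin while missing it on polyacrylamide. Their weak binding to H type 3 at 4°C, despite a blank at 37°C, rests on a few experiments. Some glycans stay negative on both carriers. She should run both, repeat the negatives cold and cross-check on phenotyped saliva. Her write-up should give each hit's conjugate and temperature, and describe the rest as no binding detected under those named conditions.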